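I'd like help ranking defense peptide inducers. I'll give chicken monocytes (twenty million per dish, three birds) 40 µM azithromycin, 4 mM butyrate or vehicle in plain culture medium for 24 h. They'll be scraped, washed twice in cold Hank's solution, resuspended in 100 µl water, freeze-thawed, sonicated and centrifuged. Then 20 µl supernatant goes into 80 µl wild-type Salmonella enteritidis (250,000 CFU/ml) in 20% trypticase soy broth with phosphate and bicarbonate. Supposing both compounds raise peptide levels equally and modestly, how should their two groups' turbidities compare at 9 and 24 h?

Your comparison assumes that washing removes both compounds, leaving lysates that differ only in what the cells made. Butyrate should meet that assumption. It is a small acid that leaves cells readily and is metabolised. Even if roughly 5 µl of packed cells retained the full 4 mM, the assay would contain only about 40 µM, far below the millimolar levels needed to inhibit Salmonella.

Azithromycin behaves differently. It is a weak base that becomes trapped in lysosomes, commonly reaching around a hundred times the external concentration in phagocytes. It leaves slowly, especially in the cold, so your washes will preserve most of it and lysis will release it. As a rough estimate, 40 µM is 30 µg/ml, and hundredfold accumulation in 5 µl of cells gives 15 µg. That makes about 150 µg/ml in the lysate and 30 µg/ml in the assay. Salmonella is typically inhibited by around 4 to 8 µg/ml, and dilute broth with bicarbonate tends to increase its sensitivity. Even losing most of the drug with the debris could leave an inhibitory dose. Your vehicle lysate contains none, so this error will not cancel.

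I would therefore expect very different turbidities despite equal peptide induction. The azithromycin wells should be at or near blank at 9 h and probably still clear at 24 h. The butyrate wells should be modestly less turbid than vehicle at 9 h and largely catch up by 24 h. You would wrongly rank azithromycin as the much stronger inducer.

Rank them by peptide measurement, ideally targeted mass spectrometry, supported by RT-qPCR. To check the functional assay, measure azithromycin in the lysate and spike that amount into vehicle lysate. You can also test whether inhibition survives protease digestion or passage through a 1 kDa filter, which would point to the drug.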